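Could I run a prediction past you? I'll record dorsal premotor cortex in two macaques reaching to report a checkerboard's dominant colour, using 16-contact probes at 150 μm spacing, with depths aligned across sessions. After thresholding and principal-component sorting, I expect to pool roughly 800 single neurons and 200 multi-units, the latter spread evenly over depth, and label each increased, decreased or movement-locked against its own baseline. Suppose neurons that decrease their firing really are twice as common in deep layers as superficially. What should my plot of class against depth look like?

I start from what each contact detects, which is spikes from nearby cells, favouring large and active ones. A multi-unit sums several neurons, so a decreasing cell could be hidden by an increasing neighbour. How much could that flatten the plot? Multi-units make up only a fifth of the sample and are evenly spread. As a rough illustration, I take true decreasing fractions of 15% superficially and 30% deep, with similar single-neuron yields. If multi-units were labelled decreased 10% of the time at every depth, the pooled fractions would be 14% and 26%. That is still nearly twofold.

I also wonder about baseline firing, since a decrease is hard to detect in an almost silent cell. If superficial neurons fire less, some of their decreases could be missed, exaggerating the gradient. With no true gradient, though, this would have to hide about half of the superficial decreases while sparing the deep ones to give a twofold ratio. Averaging many trials from units active enough to sort makes that unlikely, and I would otherwise expect a roughly flat plot.

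Then there is depth itself. The probe spans 2.25 mm, so alignment errors of a contact or two would blur the boundary between layers without erasing a broad superficial-to-deep contrast.

So I expect your plot to show the decreased class becoming clearly more common with depth, at roughly 1.7 to 2 times its superficial share, with the other two classes together falling correspondingly. I would plot proportions within each depth, because raw counts also reflect yield. With about 60 units per contact, individual points will wobble by roughly five percentage points, but the superficial and deep halves should separate clearly. Single neurons alone should give the same trend, probably slightly steeper.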